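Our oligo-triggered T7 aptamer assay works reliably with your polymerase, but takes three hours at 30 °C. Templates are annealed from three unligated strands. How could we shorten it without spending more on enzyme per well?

I'd first run it at 37 °C with more template. T7 polymerase is often around twice as fast there as at 30 °C, and short oligo templates frequently leave it with spare capacity. Compare both temperatures at one, two and four times your current template concentration, scaling the trigger too if you control its amount. Include no-trigger wells throughout, since both changes can affect background. If warming weakens trigger binding or aptamer fluorescence, try 33 to 34 °C.

Next, halve the reaction volume while keeping the same enzyme units per well, which doubles the polymerase concentration at no extra cost. Use well-sealed, low-volume plates and keep the enzyme stock to no more than a tenth of the reaction.

The template itself may also be limiting, so check which strand carries the promoter nick. At −12 and 30 °C, a nontemplate (top) strand nick can roughly double the response time, whereas a template strand nick behaves much like an intact promoter. If yours is on top, make that strand continuous, end the template strand at −12, and let the trigger supply the remaining template strand promoter bases and pair with an upstream docking arm. The gain may differ at other positions or temperatures, so test both layouts side by side.

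Compare your fully triggered assembly with an equal concentration of an unnicked duplex. If the duplex is much faster even with the nick on the template strand, reanneal from 90 °C with slow cooling and a 10 to 20% excess of the shorter scaffold strand, leaving out the trigger. Then try moving the nick a few bases, or adding five to ten base pairs upstream if the promoter sits at the very end. Ligation is only useful at a junction that plays no part in switching.

If both templates are slow, look at the mix. Start with about 2 mM of each NTP, 14 to 20 mM magnesium and 5 to 10 mM fresh DTT, and minimize sodium chloride carried over from annealing. Keep any potassium your aptamer needs, and check whether doubling the dye raises the signal.

You may also be able to simply read earlier. Collect a point every two minutes and find when your weakest positive clearly separates from the negatives, as the slope often gives a dependable call well before the endpoint. Prewarming the plate and mix saves a few more minutes.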